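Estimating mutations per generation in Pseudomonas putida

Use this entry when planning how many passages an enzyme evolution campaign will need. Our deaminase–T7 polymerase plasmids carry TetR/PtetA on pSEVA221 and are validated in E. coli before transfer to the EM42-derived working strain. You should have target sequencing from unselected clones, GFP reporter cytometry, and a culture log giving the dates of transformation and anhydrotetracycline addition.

1. Establish when expression began. Expect about 1-fold induction here, because this cassette can be almost fully on without inducer despite low copy.
2. Check your exact cassette and backbone, since evidence is limited and other labs' Tet versions induce to varying degrees. Compare GFP medians in both hosts after two hours at zero and full inducer: (induced − empty vector)/(uninduced − empty vector).
3. If P. putida peaks are bright and overlapping, with a ratio near one, divide mean mutations per clone by generations since transformation, including colony growth. Counting from inducer addition inflates the rate.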